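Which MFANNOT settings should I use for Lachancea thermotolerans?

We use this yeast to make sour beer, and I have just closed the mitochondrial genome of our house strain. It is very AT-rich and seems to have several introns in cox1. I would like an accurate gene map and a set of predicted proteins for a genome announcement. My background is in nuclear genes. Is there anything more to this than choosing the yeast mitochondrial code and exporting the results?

Best answer: Most people choose table 3, as you propose, but it lets MFANNOT start genes at AUA, which is not an established initiator in yeast mitochondria. AT-rich flanks offer plenty of these triplets, so many starts land too far upstream. The additions are in frame and will pass a check for internal stops.

Get your map from a run with `-g 4`. That table also reads UGA as tryptophan and has the same stops, so it will not break your genes.

Decide on the translation code separately, using Codetta or conserved alignment columns. In Lachancea, expect CUN to encode threonine, which points to table 3. Throw away MFANNOT's proteins, splice the exons using the table 4 coordinates, translate them yourself, and correct the code in the exported records. Many yeasts with this CUN reassignment apparently retain AUA as isoleucine, so consider a custom table, bearing in mind that inference is weak for rare codons.

Finally, make sure the core genes open with AUG and line up with curated homologs. Inspect those cox1 introns by hand, since switching tables will not repair splice boundaries.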